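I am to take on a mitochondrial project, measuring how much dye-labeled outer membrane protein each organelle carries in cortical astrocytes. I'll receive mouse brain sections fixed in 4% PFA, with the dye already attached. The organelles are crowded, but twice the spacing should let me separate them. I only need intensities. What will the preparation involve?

Lightly anchored mouse brain doubles in water without visible cracks in a high-acrylamide, low-acrylate gel, so my habitual digestion is unnecessary.

I'll use acryloyl-X (0.033 mg/ml, one hour), then 30 minutes on ice in PBS holding 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED. Gelling takes an hour at 37°C, and swelling takes three hour-long water washes.

Labs report differing results, and this recipe is established for synapses, so I'll check one spare. If it's undamaged and evenly doubled, with measurable mitochondria, I won't soften the rest.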